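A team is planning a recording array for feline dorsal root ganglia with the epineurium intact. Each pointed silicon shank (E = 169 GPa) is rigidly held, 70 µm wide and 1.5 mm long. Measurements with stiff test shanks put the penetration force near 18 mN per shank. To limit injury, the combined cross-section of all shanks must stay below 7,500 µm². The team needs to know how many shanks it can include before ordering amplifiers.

**What does the usual calculation miss?** Assuming pinned tips (K = 0.7) permits eight 13 µm shanks. But even pointed tips skate on curved ganglia, and the tissue rolls, so shanks with severalfold margins can buckle.

**What should replace it?** Treat each tip as free, using K = 2 in t = [12F(KL)²/(π²Ew)]^(1/3), with force F, length L and width w. This requires eight times the stiffness, giving 26 µm.

**How many shanks fit?** At most four fit. Updating the force for that thickness and adding a separate safety margin will probably leave fewer.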